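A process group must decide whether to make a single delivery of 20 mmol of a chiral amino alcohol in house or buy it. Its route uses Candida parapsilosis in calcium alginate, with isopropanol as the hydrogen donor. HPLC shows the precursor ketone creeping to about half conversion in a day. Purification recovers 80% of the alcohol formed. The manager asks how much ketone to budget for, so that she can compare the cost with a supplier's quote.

**1. Why is it premature to budget for 50 mmol?**

Ketone required equals target / (conversion × recovery), so 20 / (0.5 × 0.8) is arithmetically right. However, conversion depends partly on the gelling ion. Fresh zinc beads can take slow ketones, even amines, tens of percentage points further. Calcium's advantage is extended reuse, which one run does not need.

**2. What should be measured first?**

Compare both gels. Dissolve sodium alginate (0.8 g, 40 mL water, 50 °C), cool, and blend for an hour with lyophilized yeast (4 g, 20 mL water). Cast 1.5–2 mm beads in chilled zinc chloride or calcium chloride (2% w/v), cure 12 hours, and wash three times (50 mM Tris, pH 7.5). Shake the beads (0.3 g/mL) with ketone (10 mM) and isopropanol (4% v/v) in Tris (25 mM, pH 7.0, 30 °C). Assay at 2, 4, 8 and 24 hours.

**3. Which figure belongs in the budget?**

Use the better conversion that gives acceptable enantiomeric excess. If that were 75%, about 33 mmol would suffice, which might reverse the decision. Evidence for zinc is narrow, so replicate the measurement before ordering.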